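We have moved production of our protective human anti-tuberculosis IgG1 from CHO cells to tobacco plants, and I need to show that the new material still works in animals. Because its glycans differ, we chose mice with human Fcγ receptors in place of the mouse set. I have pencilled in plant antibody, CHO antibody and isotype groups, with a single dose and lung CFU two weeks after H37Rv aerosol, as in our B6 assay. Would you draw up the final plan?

The most important change is to move plating to about three weeks. Despite their B6 background, these mice can hold fewer bacteria at two weeks and only reach wild-type levels around week four. Against a low isotype baseline, both preparations could look weak, or a loss of potency could go unseen.

1. Verify the timing locally if you can, since it comes from one group using Erdman and you use H37Rv. From a shared aerosol exposure, sample seven or eight untreated mice per line at each of two, three and four weeks. Adopt the earliest point when humanized burdens are close to B6 and well clear of the detection limit.
2. Take a baseline bleed and inject 50 μg intraperitoneally on day −1.
3. Repeat the injection on day 10 to cover the longer experiment.
4. Collect lungs on day 21 unless your pilot points elsewhere. Recheck anti-human titers, although a rise is unlikely before four to five weeks.
5. Confirm that the CHO reference gives a measurable reduction before judging the plant material.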